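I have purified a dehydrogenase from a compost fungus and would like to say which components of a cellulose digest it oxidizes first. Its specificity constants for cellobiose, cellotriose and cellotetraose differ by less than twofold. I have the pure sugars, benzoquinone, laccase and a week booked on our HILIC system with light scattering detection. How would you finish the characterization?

Spend the week on a reaction containing all three sugars. Close constants leave the order open, as competition during a long conversion can expose a stronger preference for longer chains. That behavior is documented too narrowly to assume it for your enzyme.

First, build a quadratic calibration for every sugar and acid. You can prepare the acids by exhaustive treatment with oligosaccharide oxidase and catalase.

Next, pilot the mixture with 5 mM of each sugar, 0.2 mM benzoquinone, about 1 mU of dehydrogenase per micromole and three times that laccase activity. Find three sampling times at which all the sugars are still measurable.

Then repeat in triplicate, alongside individual sugars at the same enzyme-to-sugar ratio. Track all six compounds, checking that no chain length gains or loses total material through hydrolysis.

Finally, turn the fractional conversions into pairwise selectivities, ln(1 − fA)/ln(1 − fB), and compare these with your ratios of constants, considering both errors. Base your claim on the mixture, even if the individual reactions look identical.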